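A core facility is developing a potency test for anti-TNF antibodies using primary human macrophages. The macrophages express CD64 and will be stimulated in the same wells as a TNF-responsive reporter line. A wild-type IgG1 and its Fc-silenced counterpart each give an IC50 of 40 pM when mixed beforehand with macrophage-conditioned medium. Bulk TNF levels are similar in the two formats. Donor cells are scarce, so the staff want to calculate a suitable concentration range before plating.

Most people would first assign 40 pM to the silenced antibody and something lower to the wild type, which can attach to macrophages. That assumes equal bulk TNF makes the assays equally demanding. Following the cytokine leads to a different prediction.

Call the premixed IC50 B. It describes antibody that has had time to bind a fixed pool before any receptor competes.

In shared wells, fresh cytokine appears for hours at high local concentrations, and antibody must catch it before a neighboring reporter does. Represent this extra difficulty by a factor P. A silenced antibody bears it fully:

IC50(silenced) ≈ B × P.

Wild-type IgG1 binds CD64 and captures cytokine at its source. Represent that benefit by A:

IC50(wild type) ≈ B × P/A.

The algebra does not supply the factors. As a working rule, P is about 10, with a range of 5-20, and A roughly cancels it. Thus wild type should stay near 40 pM, while the silenced antibody rises to about 400 pM, or 200-800 pM. The first guess could get their ratio right while putting both values tenfold too low.

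The procedure follows from these estimates.

1. Start about 100-fold above the highest expected IC50, at 80 nM, and prepare twelve threefold dilutions.
2. Confirm CD64 on each donor's cells, and locate the signal peak without antibody.
3. Add antibody with the stimulus and read at that peak, running premixed curves alongside.
4. Fit four-parameter curves, verify both plateaus, and average log IC50s across experiments.
5. Report both shifts from B and the ratio between antibodies.

The mechanism is inferred, and the factors are borrowed from limited IL-23 evidence, so they are only starting values for TNF. Check whether CD64 blockade moves wild type toward the silenced value, and measure TNF transcripts for altered production. Human serum could shrink the anchoring benefit because its IgG competes for CD64.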